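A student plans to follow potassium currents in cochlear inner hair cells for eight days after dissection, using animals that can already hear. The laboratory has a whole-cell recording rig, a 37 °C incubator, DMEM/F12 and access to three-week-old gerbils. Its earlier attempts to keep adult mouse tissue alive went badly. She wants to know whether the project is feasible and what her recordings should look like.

**1. Can the cells last long enough?**

Yes. Apical inner hair cells from gerbils aged 18–24 days remain recordable for at least eight days. Place explants on collagen-coated coverslips at 37 °C in 100–150 µl DMEM/F12 containing 10 mM HEPES, 2% or 7% serum, and ampicillin. Survival of basal cells, outer hair cells and older tissue is not established.

**2. Will the survivors keep their original currents?**

In that medium they will regress. Millimolar calcium shuts most resting transducer channels, whose depolarising current maintains maturity. The fast BK current, initially nanoamperes, disappears by about day 5, leaving a large, slow delayed rectifier. The immature inward rectifier I_K1 returns, reaching roughly 100 pA by day 8.

Her most useful change is to buffer free calcium to an endolymph-like 40 µM with about 2.2 mM HEDTA, checking the value in her own medium. This increases resting transducer current and preserves more BK. Using 40 mM potassium helps less.

**3. How should she establish what has changed?**

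Resting potential is unreliable, because I_K1 can replace the mature KCNQ4 current with little voltage shift. She should separate four components:

- BK is the current near −25 mV, 0.7–1 ms after a step from −84 mV.
- The delayed rectifier is the current at about 160 ms minus the early current at that voltage.
- KCNQ4 current is the peak minus the steady inward current at −124 mV. Its loss in explants is unconfirmed.
- I_K1 activates and rectifies inwardly during hyperpolarising steps from −64 mV, whereas KCNQ4 deactivates. Fitting leak at very negative voltages would subtract it.

She should compare acute cells with both media on matched days, since the expected timings come from small samples. To test dependence on transduction, she can add 50 µM d-tubocurarine to low-calcium cultures. BK should then decline as in ordinary medium, with I_K1 evident by about day 4.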